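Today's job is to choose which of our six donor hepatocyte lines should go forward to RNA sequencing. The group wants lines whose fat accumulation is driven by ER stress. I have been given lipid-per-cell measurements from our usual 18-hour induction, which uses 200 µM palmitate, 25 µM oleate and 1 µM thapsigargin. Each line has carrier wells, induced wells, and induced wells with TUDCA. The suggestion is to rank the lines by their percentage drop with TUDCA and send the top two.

I cannot trust that ranking yet. At 200 µM palmitate, TUDCA can have essentially no effect in cells that it clearly rescues at 0 to 50 µM. I could be ranking noise and discarding the very lines we want. These plates also lack wells with fatty acids alone, which may account for over half the signal. That background would shrink any percentage drop, though it would not explain complete loss of rescue. The combined stress might overwhelm the chaperone, but that is untested.

Before choosing, I need to do the following for each line.

1. I will keep oleate at 25 µM, since thapsigargin alone yields little lipid, and set palmitate at 0, 50, 100 and 200 µM.
2. At every load, I will run wells with and without 1 µM thapsigargin, each with and without 500 µM TUDCA pretreatment. Carrier, TUDCA-only and thapsigargin-only controls bring this to 19 groups, or 57 wells in triplicate.
3. At 18 hours, I will measure lipid per cell for fatty acids alone (F), with thapsigargin (S), and with thapsigargin and TUDCA (R).
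4. I will calculate the stressor's share, (S − F)/S, and the fraction of it rescued, (S − R)/(S − F), disregarding the latter wherever S is close to F.
5. Treating 0 and 50 µM as primary, I will find the lowest load where S clearly exceeds F and confirm rescue there in independent experiments. The evidence for these thresholds is narrow, so they may shift between donors.
6. I will check nuclear counts, TUDCA's effect without thapsigargin, and CHOP and spliced XBP1 at about 4 hours. If TUDCA leaves those markers unchanged, a line's unchanged lipid tells me little.

Then I can compare the lines at a shared low load and sequence under that condition. Rescue there supports an ER stress contribution at that load, allowing for TUDCA's other actions.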